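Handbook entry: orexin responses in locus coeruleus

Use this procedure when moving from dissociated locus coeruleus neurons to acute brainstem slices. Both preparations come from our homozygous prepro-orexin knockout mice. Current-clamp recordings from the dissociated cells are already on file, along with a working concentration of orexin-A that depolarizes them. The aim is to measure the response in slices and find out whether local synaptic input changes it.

These mice make no orexin. Tissue that supplies its own modulator can saturate the response and mask an added dose, in which case production must be suppressed before blaming the circuit. Here there is no supply to suppress, so the ordinary comparison is appropriate.

1. Match temperature, recording solutions, and starting potential to the dissociated-cell recordings, because each can affect response size.

2. Record a stable baseline and apply the working concentration. Allow the response to level off, because peptides enter slices slowly.

3. Subtract the baseline from the potential at a fixed time on that plateau. Measure between spikes so that firing does not distort the estimate.

4. Interleave vehicle applications to reveal drift and perfusion artifacts.

5. Repeat in fresh slices with antagonists of fast glutamate, GABA, and glycine transmission. A changed response points to a contribution from those inputs.

6. Compare groups directly, accounting for cells from the same animal. If slices still respond less than isolated cells, check peptide access, slower synaptic inputs, and effects of dissociation.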